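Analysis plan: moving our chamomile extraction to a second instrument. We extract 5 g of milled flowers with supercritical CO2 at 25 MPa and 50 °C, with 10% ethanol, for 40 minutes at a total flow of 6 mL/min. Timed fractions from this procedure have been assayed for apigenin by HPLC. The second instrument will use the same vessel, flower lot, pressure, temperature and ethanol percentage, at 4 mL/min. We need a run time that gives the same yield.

A longer run can fail to restore yield when the fluid becomes a weaker solvent, as it may with less modifier or a different temperature. The plateau itself can then fall, so each condition needs its own estimate. In this transfer, pressure, temperature and ethanol percentage are unchanged. The flowers meet the same fluid at a slower pace, so we will use one plateau and scale by solvent volume as usual.

1. We will convert the existing peak areas to masses with a calibration curve and sum them to obtain cumulative yield per gram, Y.
2. We will plot Y against the solvent-to-feed ratio, F = flow × time / plant mass. The current endpoint is 6 × 40 / 5 = 48 mL/g. Both instruments' flows must refer to the same pump conditions.
3. We will fit Y = A × (1 − exp(−kF)), where A is the plateau and k is the rate constant, to serve as the reference curve.
4. We will set the new duration to deliver the same F. This gives 48 × 5 / 4 = 60 minutes.
5. We will run three extractions on the second instrument, changing collection vials at 15, 30, 45 and 60 minutes, and compare their totals with the current yield using our normal transfer tolerance.
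6. We will adopt 60 minutes if the totals agree. If diffusion out of the particles limits extraction, the target may arrive sooner, and we may stop then. A shortfall will prompt checks of delivered flow, ethanol percentage, packing and trapping.

Evidence on whether time compensates for a weaker fluid is mixed, so any later change in solvent conditions will be checked with its own timed fractions. The present transfer needs only the 60-minute run and its routine confirmation.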